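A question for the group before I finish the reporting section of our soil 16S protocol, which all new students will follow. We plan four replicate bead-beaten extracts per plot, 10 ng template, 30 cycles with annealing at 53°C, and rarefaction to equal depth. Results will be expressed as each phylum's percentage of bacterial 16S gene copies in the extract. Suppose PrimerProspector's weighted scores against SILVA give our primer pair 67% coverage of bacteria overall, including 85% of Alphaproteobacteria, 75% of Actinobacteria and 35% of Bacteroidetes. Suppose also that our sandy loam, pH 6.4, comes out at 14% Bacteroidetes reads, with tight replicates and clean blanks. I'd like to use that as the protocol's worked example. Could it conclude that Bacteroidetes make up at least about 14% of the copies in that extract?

The tempting argument is that the primers cover Bacteroidetes worse than bacteria overall, 35% against 67%, so 14% must be an underestimate. But reads are shares of a total. For 14% to be a floor, the Bacteroidetes copies in this extract must be recovered no more efficiently, on average, than all the other copies. Do I know that?

Bead beating can favor easily lysed cells, and operon numbers differ among taxa, but neither matters to a claim about copies already in the extract. Clean blanks make reagent contamination unlikely, and rarefaction adds sampling noise without systematically shifting proportions. Tight replicates show precision, although all four would share any primer bias.

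That leaves the coverage figures. They count SILVA sequences passing a score cutoff, and SILVA's Bacteroidetes include many gut and marine organisms. A sandy loam probably holds a quite different selection, often rich in Chitinophagaceae, which could fall mostly inside or outside the covered 35%. Annealing at 53°C may also let mismatched templates amplify, depending on the primers and the mismatch positions. Once copied, those templates carry perfect primer sites, so a failing score need not mean much loss over 30 cycles.

Could the bias actually run upward, then? Suppose, purely for illustration, that the local Bacteroidetes make up 10% of copies and are fully recovered, while everything else is recovered at 67%. Their read share would be 10 divided by 70.3, or about 14%. That fits every stated fact, including the tight replicates. A true share well above 14%, with poorly matched local lineages, fits too. Undercounting is a reasonable worry, but these data don't establish the direction of the error, and I wouldn't want new students learning that they do.

I'm confident the example should not say "at least." I would change the reporting unit to percentage of bacterial 16S reads and write: "Bacteroidetes accounted for 14% of bacterial 16S reads under these PCR conditions. Predicted database coverage for this phylum was low (35%), and its share of gene copies in the extract may be higher or lower."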